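Whatever a reagent cannot reach will seem not to respond to it. Take a zebrafish embryo inside its egg envelope. The water-soluble salt of dorsomorphin, a signalling inhibitor, reportedly disturbs its development far less than it does an unwrapped embryo's. The envelope probably holds the drug back, and you underrate the pathway.

Or take an antibody test for hepatitis E. Particles assumed to be bare can still carry a membrane, which hides the protein shell from antibodies, so a positive serum reads negative. Both times, a covering gets mistaken for a fact about what lies beneath.

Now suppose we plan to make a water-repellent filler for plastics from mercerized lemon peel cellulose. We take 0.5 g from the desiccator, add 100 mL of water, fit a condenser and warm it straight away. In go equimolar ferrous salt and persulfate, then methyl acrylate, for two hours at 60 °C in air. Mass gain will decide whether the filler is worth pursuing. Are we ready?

Ask what stands between the solution and its target. Our grafting sites are the embryo, our reagents are the drug, and the covering is the fiber itself, whose pores probably shut as it dried. You should expect only a few percent grafting, and you might abandon a material capable of over 80%.

Of course, there is no wrapper to peel off here. What works for this fiber is reswelling, and mercerization doesn't excuse you from it. So stir your half gram slowly in its 100 mL of water for 24 hours at room temperature, and only then warm that same suspension and initiate. Leave the iron equimolar. And leave the nitrogen cylinder alone, because in a flask with a condenser, excluding air gains you nothing.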